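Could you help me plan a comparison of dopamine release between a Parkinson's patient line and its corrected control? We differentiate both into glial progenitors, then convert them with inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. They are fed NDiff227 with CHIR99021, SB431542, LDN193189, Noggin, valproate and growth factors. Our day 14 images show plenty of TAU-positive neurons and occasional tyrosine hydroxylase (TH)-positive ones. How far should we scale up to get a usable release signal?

The natural first move is to seed more wells and pool them, but that multiplies cultures in which few neurons express TH. Change the medium first. Your recipe lets glial progenitors become neurons yet supports TH poorly, and a simpler one can raise TH efficiency roughly tenfold.

Start 2 µg/mL doxycycline in glial medium the day after transduction and maintain it. On day 3, move both lines into Neurobasal with B27 and your growth factors. Leave out CHIR99021, SB431542, LDN193189, Noggin and valproate. Replacing NDiff227 matters as well as dropping these additives.

The evidence for this recipe is limited, so run your old medium alongside it in independent batches of each genotype. At day 14, count TH-positive cells per well and among TAU-positive neurons, and confirm identity with DDC.

Then measure potassium-evoked release from about day 21, using one medium for both lines. Report TH counts from sister wells and stain for Ki67 and GFAP, because unconverted glia keep dividing. Otherwise, a difference in conversion could pass for a disease-related release defect.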